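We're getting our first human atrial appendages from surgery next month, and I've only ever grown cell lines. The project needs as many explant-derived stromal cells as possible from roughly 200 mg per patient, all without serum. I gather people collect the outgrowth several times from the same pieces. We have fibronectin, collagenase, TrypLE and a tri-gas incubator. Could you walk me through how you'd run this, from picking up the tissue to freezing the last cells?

I'd harvest weekly, up to four times. Collect in cold cardioplegia or saline and process within hours. Trim fat, mince to 1 mm, digest in 1 mg/mL collagenase for 30 minutes at 37°C, then wash.

Space pieces across two fibronectin-coated (10 µg/mL) 100 mm dishes, barely covered with serum-free MSC medium, such as NutriStem, plus gentamicin. Use 5% oxygen and 5% CO2. Top up gently next day, then feed every two to three days.

Once outgrowth is substantial, usually after 7 to 14 days, lift it with TrypLE, dilute, strain and spin. Keep the pieces, since they supply your next harvest. TrypLE may strip the coating, and without serum to replace it, later yields can collapse. So after each collection, rinse gently and cover dish and pieces with 10 µg/mL fibronectin for 30 minutes before refeeding, or replate on fresh fibronectin. Check that new cells spread rather than clump.

For more cells, expand each harvest once from 5,000 cells/cm². Freeze separately at a million/mL in serum-free 10% DMSO medium, cooling 1°C/minute, then store in nitrogen vapour.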